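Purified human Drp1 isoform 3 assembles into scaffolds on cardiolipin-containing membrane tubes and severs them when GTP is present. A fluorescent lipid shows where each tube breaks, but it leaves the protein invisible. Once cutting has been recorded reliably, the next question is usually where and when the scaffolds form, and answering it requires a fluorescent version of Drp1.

Before imaging, test the probe alone, against wild type, for tube binding and lipid-stimulated GTPase activity. In mixtures, unlabeled Drp1 can do all the cutting and conceal defects. Reject probes that fail to bind or hydrolyze GTP no faster with cardiolipin liposomes than without.

Alexa 488 maleimide on native cysteines essentially abolishes stimulation. BODIPY-FL iodoacetamide can preserve it but may cause aggregation. GFP impairs Drp1 at either terminus, although a C-terminal monomeric EGFP fusion mixed 1:1 with unlabeled protein is one working option. Laboratories report conflicting results, including on which terminus is better, so verify your preparation.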